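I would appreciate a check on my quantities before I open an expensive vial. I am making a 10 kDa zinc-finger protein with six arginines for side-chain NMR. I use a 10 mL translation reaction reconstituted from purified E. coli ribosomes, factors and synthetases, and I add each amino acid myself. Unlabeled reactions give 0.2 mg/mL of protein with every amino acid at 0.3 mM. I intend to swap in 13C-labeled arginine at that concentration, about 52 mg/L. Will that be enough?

Normally you would calculate the arginine demand and supply a comfortable excess, an approach that falls short in living E. coli able to make their own. In those cultures, labeling remains poor up to roughly 40 mg/L and needs 80–120 mg/L to exceed 85%, despite feedback inhibition. Reports are mixed, so anyone using such cells should test the dose.

Your reaction is assembled from purified components and has no pathway for making arginine. The ordinary calculation therefore applies.

1. Convert the yield to molarity. For a 10 kDa protein, 0.2 mg/mL is 20 µM.
2. Multiply by six arginines to get 0.12 mM. Your 0.3 mM provides two and a half times that.
3. Supply 3 µmol for the 10 mL reaction, which is about 0.52 mg of free arginine or 0.63 mg of hydrochloride. Pipette it from a stock solution.
4. Make sure that no buffer or premix contains unlabeled arginine.

Run the reaction as usual and confirm the intact mass. Enrichment should be close to that stated on the vial.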